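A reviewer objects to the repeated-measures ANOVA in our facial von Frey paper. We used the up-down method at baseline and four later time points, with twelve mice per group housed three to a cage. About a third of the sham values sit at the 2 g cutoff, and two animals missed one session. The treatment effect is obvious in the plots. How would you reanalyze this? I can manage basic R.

I'd fit a censored mixed model to the log thresholds. The reviewer has a point, because a value at 2 g means "at least 2 g", cage mates aren't independent, and ordinary repeated-measures ANOVA drops mice with a missing session. An obvious effect should survive.

Arrange the data with one row per mouse per session, unique mouse and cage IDs, and time as a factor with baseline first. Keep the two incomplete mice without imputing anything, which is fine if their absences were unrelated to how sensitive they were. Then use brms:

```r
library(brms)
library(emmeans)
d$cens <- ifelse(d$threshold >= 2, "right", "none")
d$y <- log(pmin(d$threshold, 2))
fit <- brm(
  y | cens(cens) ~ group * time + (1 | cage) + (1 | mouse),
  data = d, prior = prior(normal(0, 2), class = b),
  iter = 4000, control = list(adapt_delta = 0.99))
summary(fit)
pairs(emmeans(fit, ~ group | time))
```

Code any values at your lower limit as "left". Check that Rhat is no more than 1.01, that there are no divergent transitions, and that wider priors give much the same answer. Exponentiate the contrasts to report threshold ratios with 95% credible intervals. Lead with your originally planned comparison, or the average across the four later sessions, rather than the best-looking day.

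As a simple cross-check, average each mouse's later log thresholds, subtract its baseline, and compare groups by permutation. If treatment was assigned by cage, permute whole cages. With only four per group, the smallest two-sided p value is then about 0.03, so emphasize the effect size.

If brms won't install, use lmerTest with the same predictors and acknowledge that it treats the ceiling values as exact. In the revision, plot individual mice on a log axis with the cutoff marked, give the number censored in each group, and put the original ANOVA in the supplement.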